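Molecules often bind with help from their surroundings, which provide extra contacts or maintain their shape. Testing isolated parts can therefore underestimate an interaction.

For example, some plasma antibodies neutralise HIV through a sugar site on its envelope, yet are poorly removed by the isolated subunit bearing that site. They possibly prefer the assembled envelope, and so get assigned to the wrong target.

Similarly, a mutant of the gene activator EWS/FLI can seem almost inactive on a lone DNA repeat while working on the complete promoter. Neighbouring factors may compensate. In each example, failure with the part is mistaken for failure with the whole.

**Exercise**

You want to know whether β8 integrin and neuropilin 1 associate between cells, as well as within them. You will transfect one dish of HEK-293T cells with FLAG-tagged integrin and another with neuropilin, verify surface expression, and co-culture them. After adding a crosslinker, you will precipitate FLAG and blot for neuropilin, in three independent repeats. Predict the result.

**Solution**

Each protein has been given a membrane to itself, which removes any help that the other would supply from alongside. The integrin-only cell corresponds to the lone subunit or repeat, and a cell carrying both proteins corresponds to the whole.

Expect three blanks, inviting the false conclusion that association occurs only within a cell. Crosslinking and repetition cannot supply an absent component.

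For this pair, limited evidence indicates that capture from a neighbour requires neuropilin in the bait cell too. Simply adding it would confuse the blot, because it can co-precipitate without crossing any junction. Therefore mix cells expressing integrin plus human neuropilin with cells expressing mouse neuropilin, and use a mouse-specific antibody. Mix 24 hours after transfection and harvest 48 hours later. Mouse signal per recovered bait must exceed empty-vector-neighbour and combined-lysate controls, and a mix lacking bait must be clean.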